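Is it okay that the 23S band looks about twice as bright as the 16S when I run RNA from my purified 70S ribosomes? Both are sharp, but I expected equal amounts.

Yes, that's just what you should see. Each 70S ribosome contains one copy of each RNA, so they are present in equal molar amounts, but the stain reports mass. In E. coli, 23S rRNA is about 2,900 nucleotides long and 16S is about 1,540, so each 23S molecule binds nearly twice as much dye and the expected brightness ratio is about 1.9 to 1.

Two sharp bands at that ratio are a good sign that the RNA is intact and the subunits are present in roughly equal numbers. Degradation usually shows up as a fading 23S band, with smearing or extra bands underneath. Don't worry if you can't see the 5S rRNA, because at about 120 nucleotides it stains faintly and often runs near the dye front.

If you want a number for your notebook, measure the bands on an unsaturated image, subtract the local background, and divide each intensity by the length of that RNA. The two values should come out about equal, although staining is only approximately proportional to mass, so small differences mean little. Save the image as a reference for later preps and carry on with your experiment.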